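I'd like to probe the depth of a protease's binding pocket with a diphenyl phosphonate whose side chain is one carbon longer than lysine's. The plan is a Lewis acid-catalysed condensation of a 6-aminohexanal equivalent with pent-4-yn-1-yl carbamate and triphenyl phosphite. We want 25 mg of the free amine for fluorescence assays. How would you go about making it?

Your building block has two ends that react with each other, and they must be kept apart in the presence of a Lewis acid. A mask that acid can remove is a doubtful barrier in such a step, since even partial loss may let the ends meet.

The tempting choice would be two Boc groups on the nitrogen. With the chain one carbon shorter, mono-Boc aminopentanal cyclises, yet the doubly protected version condenses in 5% or less, possibly because the catalyst takes one Boc off. Your chain closes less readily, so the same heavy loss is only a suspicion.

I would carry the nitrogen as an azide, which lifts the lysine condensation to about 60–70%, even with your alkynyl carbamate. Make 6-azidohexanal on a small scale behind a shield, without distilling it, and wash out inorganic azide before using dichloromethane, acid or copper. Pilot the condensation with copper(II) triflate in dichloromethane, the pairing for triphenyl phosphite, for 16 hours at room temperature and without reductants. If the isolated yield is useful, free the amine with polymer-supported triphenylphosphine in THF and water for about 72 hours.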